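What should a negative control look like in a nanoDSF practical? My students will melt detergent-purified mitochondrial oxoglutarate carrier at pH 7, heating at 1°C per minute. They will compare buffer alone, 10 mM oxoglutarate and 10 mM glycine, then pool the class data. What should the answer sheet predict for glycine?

Best answer: This exercise assumes that a compound which isn't recognized leaves stability unchanged. Some compounds, however, stabilize proteins irrespective of their substrates, and averaging makes that small effect more convincing. Your negative control may thus come out positive, and the students would conclude that the carrier recognizes an amino acid.

Allow for a rise of roughly 0.5–1°C. Glycine and alanine can both do this nonspecifically to mitochondrial carriers at only 10 mM, by an unknown mechanism, though the size may vary with your detergent. Swapping in alanine won't help, and agreement between the two, or between benches, wouldn't demonstrate recognition.

Give the class the phosphate and ADP/ATP carriers as well, in matching buffer, detergent and lipid. Have them test both compounds at 10 and 50 mM and subtract each protein's buffer value. They should count a shift as evidence of recognition only when it stands clear of the shifts in those unrelated carriers.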